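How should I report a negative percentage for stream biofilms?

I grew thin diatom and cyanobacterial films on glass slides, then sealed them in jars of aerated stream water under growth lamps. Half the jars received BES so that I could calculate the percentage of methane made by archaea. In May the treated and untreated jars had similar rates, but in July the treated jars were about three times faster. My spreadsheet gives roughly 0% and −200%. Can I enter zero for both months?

Neither month supports a zero. BES can itself raise methane production in oxygenated, illuminated water, even where no methanogen activity is detectable. Your spreadsheet's numerator is really:

untreated rate − BES rate = eM − S

Here M is methanogenesis, e is the fraction blocked, and S is the extra net production BES provokes. July suggests that S exceeded eM. In May both could have been tiny, or both could have been substantial and cancelled. More replicates would not separate those possibilities.

Repeat the incubation, scraping slides at the beginning and end, particularly from untreated jars. Assay mcrA and methanogen 16S rRNA genes and transcripts. Finding none with a sensitive assay supports a small contribution. Expression alongside a drop under BES supports some contribution, though it gives no percentage.

The stimulation is known from lake water and its mechanism is uncertain, so check your films with light, dark and sterile-filtered water jars, each with and without BES. Do not use July to correct May, because stimulation varies. For now, report each signed difference as the net effect of BES.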